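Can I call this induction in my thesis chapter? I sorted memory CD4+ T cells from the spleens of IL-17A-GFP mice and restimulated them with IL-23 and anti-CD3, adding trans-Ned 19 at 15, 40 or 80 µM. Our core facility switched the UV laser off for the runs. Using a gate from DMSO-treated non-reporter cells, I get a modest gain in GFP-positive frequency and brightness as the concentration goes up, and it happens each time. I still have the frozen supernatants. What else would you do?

You cannot call it induction yet, because the drug's own fluorescence could produce both gains. It can reach the GFP detector despite the facility's precaution, and it would do so consistently and in step with concentration. Only one group's observations underlie this concern, so test it on your cytometer.

The essential addition is non-reporter memory cells restimulated with 15, 40 and 80 µM drug, alongside DMSO controls and fresh reporter cultures. Keep timing, washes and instrument settings equal. Define positivity separately at each dose as anything above the non-reporter 99.5th percentile. Your 40 µM reporters, for example, are judged only against 40 µM non-reporters. For brightness, subtract that same control's median using linear values.

Also see how many treated non-reporters fall inside the DMSO gate. A gain as large as your reporters' would mean that background could account for your finding.

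Meanwhile, run an IL-17A ELISA on the supernatants, bearing in mind that the higher doses can curb proliferation. Genuine induction can coexist with background, so if an increase survives the new gates, try reproducing it with BZ194 at about ten times the concentration.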